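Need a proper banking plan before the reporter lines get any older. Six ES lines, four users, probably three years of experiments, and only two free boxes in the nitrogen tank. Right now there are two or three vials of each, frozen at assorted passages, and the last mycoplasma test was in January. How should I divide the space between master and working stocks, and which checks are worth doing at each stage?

Use one box for masters and one for working stocks. Assuming 81 slots each, freeze 8 master and 13 working vials per line, at about a million cells each. That leaves 36 slots for the original vials and new lines. Each working bank gives about four thaws a year, so share thaws between users and refill from a master when three vials remain.

First, thaw the earliest good vial of each line in quarantine, leaving the others frozen. Grow it without antibiotics for about a week and test for mycoplasma before banking. If it's positive, try another vial before considering treatment.

Spend your testing budget on the masters. Confirm identity with a reporter-specific PCR, check reporter response and Oct4/Nanog staining, and get a karyotype or low-pass sequencing. In mouse lines, watch for trisomies 8 and 11. Test-thaw one vial before discarding any old stock.

Make the working banks two or three passages later, ideally by keeping the same culture going. These need only mycoplasma testing, a test thaw and a reporter check. In use, test for mycoplasma monthly and replace cultures after about ten passages.

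Put one person in charge of the masters and log every withdrawal. Move two masters per line to another tank, preferably in another building, so one failure can't take everything.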